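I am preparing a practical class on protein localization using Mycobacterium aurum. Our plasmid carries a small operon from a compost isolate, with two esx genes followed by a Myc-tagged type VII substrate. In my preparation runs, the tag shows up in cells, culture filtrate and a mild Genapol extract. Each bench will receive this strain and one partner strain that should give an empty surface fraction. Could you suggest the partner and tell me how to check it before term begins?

Give them a strain whose plasmid lacks both esx genes. Keep the promoter and everything belonging to the substrate, including its ribosome-binding site, secretion motif and Myc tag. Losing the pair can empty both the filtrate and the extract while the cells go on making the protein.

A motif point mutant looks simpler, but it can lose the filtrate band and retain the entire detergent band. Your students might then dismiss real export as background.

Before term, run whole cells, filtrate, extract and extracted pellet from both strains. In the partner, look for a convincing cellular Myc band and none in the filtrate or extract. The cellular band need not be stronger than the parent's. Use a cytoplasmic marker to check for lysis and an endogenous surface protein to confirm that extraction and general export work.

This rehearsal matters because little is known about how widely the deletion works. If Myc remains extractable, test a host lacking the responsible secretion system. Immunostain intact cells as well before telling the class that the protein is exposed.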